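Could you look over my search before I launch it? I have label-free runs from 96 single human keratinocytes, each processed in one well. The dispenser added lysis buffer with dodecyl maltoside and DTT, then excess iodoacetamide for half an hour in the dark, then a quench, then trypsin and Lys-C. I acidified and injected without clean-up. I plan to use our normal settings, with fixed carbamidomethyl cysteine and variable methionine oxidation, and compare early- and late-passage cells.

Your normal settings are right for these samples. One-well digests tend to lose cysteine peptides in two circumstances. Either reduction was skipped, leaving cysteines in disulfides or oxidized, or the sample was reduced without alkylation and then searched for a modification it never received. You followed DTT with iodoacetamide, so your cysteines should carry exactly the group the search expects.

I would proceed as follows.

1. Keep carbamidomethylation fixed at +57.021 Da on cysteine. Searching for unmodified cysteine would discard your alkylated peptides.
2. Leave methionine oxidation variable, and apply your usual false discovery rate threshold.
3. Review the routine quality measures for each cell, including total precursors, cysteine-containing precursors and missed cleavages.
4. Exclude failed wells, normalize, and compare the passages as planned.

You may hear of people using DTT alone and relying on the final acid to preserve the thiols. That saves handling, but experience with it is mixed, and you would need to check it on a plate of your own. It gives you no reason to alter this analysis.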